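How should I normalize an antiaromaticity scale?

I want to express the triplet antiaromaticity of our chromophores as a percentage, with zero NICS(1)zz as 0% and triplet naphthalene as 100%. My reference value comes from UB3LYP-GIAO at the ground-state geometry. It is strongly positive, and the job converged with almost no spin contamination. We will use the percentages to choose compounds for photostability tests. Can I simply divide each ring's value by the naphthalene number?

Most people would divide straight away, but your reference is inflated. Even with clean spin, UB3LYP places small acene triplets about 10–30 ppm above full π-space CASSCF. The excess varies, so division will not cancel it, and nonaromatic rings can score as antiaromatic.

Build the scale from CASSCF-GIAO values with all valence π electrons and orbitals active (ten in ten for naphthalene). Where that is unaffordable, compare UB3LYP with UHF, which usually errs downward, using matching geometries and basis sets. Then report agreed labels instead of percentages, treating modest values of opposite sign as probably nonaromatic.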